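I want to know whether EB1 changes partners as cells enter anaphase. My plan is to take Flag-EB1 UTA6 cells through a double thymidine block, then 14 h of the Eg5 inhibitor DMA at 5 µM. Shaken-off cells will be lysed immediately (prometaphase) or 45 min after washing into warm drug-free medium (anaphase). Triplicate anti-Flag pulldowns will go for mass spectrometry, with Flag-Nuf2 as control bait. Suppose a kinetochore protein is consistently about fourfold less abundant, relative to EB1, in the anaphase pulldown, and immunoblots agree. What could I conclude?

Let's follow the cells through each step and ask what else could lower that ratio. Thymidine stresses replication, but both samples share it. DMA leaves monopolar spindles without depolymerising microtubules, and it washes out. Since cells need roughly 8–12 hours to reach mitosis after thymidine release, 14 hours of drug means only a few hours of arrest for most. Shake-off, tag and beads are common to both arms, and normalising to EB1 handles bait recovery. Warm medium avoids chilling the spindles, provided we keep the spins warm too.

Could recovery still be too slow? Cells must separate their poles, align chromosomes and satisfy the checkpoint, which takes roughly 30–60 minutes or somewhat more, so we should expect a mixture at 45 minutes. But cells that remain in the starting state pull the ratio towards one. If half were unchanged, even complete loss in the rest would give only a twofold drop. A fourfold drop needs roughly three quarters of the starting association to disappear, so a largely failed release is a poor explanation. The mixture does limit our timing, because an interaction lost at biorientation would also score as reduced. Fixing an aliquot for DNA and tubulin staining, and blotting cyclin B1, will tell us which stages we collected.

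We should also ask whether the protein itself disappears, since some kinetochore proteins are degraded during mitotic exit. That would change the mechanism, although EB1 would still have lost a partner. Blotting the inputs settles it.

So we can conclude that this protein's association with EB1, direct or indirect, falls about fourfold as cells progress from prometaphase arrest towards anaphase, which supports a change of partners. Steady input levels would point to regulated association rather than degradation. To place the switch at anaphase onset itself, we would add a release into MG132, which holds cells at metaphase, and see whether the association persists there.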